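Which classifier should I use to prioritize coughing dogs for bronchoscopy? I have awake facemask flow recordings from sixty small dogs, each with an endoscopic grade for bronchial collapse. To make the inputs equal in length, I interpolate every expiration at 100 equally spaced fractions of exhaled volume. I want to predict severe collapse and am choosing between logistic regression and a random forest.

Your inputs matter more than that choice. Severe collapse can cause a rapid exhalation followed by a lengthy period of tiny flows, with no obvious scooping. Because that period contributes little volume, your interpolation reduces it to a few points and obscures its duration.

Return to the time-stamped signals. Correct any baseline offset and extract five to ten stable expirations per dog, ending each only when sustained inspiration starts. Calculate these features and keep their medians.

1. The low-flow fraction is the time remaining after flow declines below 25% of its peak, divided by total expiratory time.
2. The area percentage is 100 times the time integral of volume still to be exhaled, divided by the product of tidal volume and expiratory time.

Expect high fractions and small areas in severe cases. Inspect the time plots for leaks or pauses that mimic this.

Then start with logistic regression, holding out whole dogs for testing. How well these features separate collapse from other causes of cough is unknown, so validate against endoscopic grades assigned blind to the recordings. Don't withhold bronchoscopy solely because a score is low.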